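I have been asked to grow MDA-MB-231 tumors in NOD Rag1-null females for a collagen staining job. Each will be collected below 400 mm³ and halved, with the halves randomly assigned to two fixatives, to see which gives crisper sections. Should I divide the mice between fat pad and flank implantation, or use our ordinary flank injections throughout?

Necrosis could spoil the sections, but collection is planned below the roughly 500 mm³ at which it becomes a problem.

Relying on one implantation site does ring a bell. Location can determine whether a difference between hosts is seen at all. With this line, strain differences can emerge only under the skin, while integrin α11 loss can change collagen detectably only in the fat pad. For that to trap me, I would need to be comparing hosts.

There is no such comparison here. The mice are all one genotype, and my variable is applied after the tissue leaves the animal. Both halves of a tumor share whatever the host and site did to it. A fat pad arm would add work with no hidden host contrast to uncover.

I'll use the flank throughout, where NOD supports robust growth, inject 2.5 million cells in 100 µL of PBS, and compare the fixatives within each tumor.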